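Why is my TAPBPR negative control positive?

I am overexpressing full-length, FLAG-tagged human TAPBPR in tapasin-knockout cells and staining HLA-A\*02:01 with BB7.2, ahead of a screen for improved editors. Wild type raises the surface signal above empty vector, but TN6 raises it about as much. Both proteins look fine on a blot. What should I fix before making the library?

Most people would first remake the TN6 plasmid, but a correct clone does this too. TN6 disrupts binding to folded MHC-I, while natively anchored TAPBPR probably also rescues by chaperoning nascent molecules inside the cell.

Replace the transmembrane domain and tail with the HLA-G transmembrane domain, which lets TAPBPR travel to the surface. Repeat wild type and TN6 with both anchors, and work out (TN6 − vector)/(wild type − vector). It should drop to roughly zero only for the fusion. If so, build your library there. Otherwise, don't treat the signal as editing.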